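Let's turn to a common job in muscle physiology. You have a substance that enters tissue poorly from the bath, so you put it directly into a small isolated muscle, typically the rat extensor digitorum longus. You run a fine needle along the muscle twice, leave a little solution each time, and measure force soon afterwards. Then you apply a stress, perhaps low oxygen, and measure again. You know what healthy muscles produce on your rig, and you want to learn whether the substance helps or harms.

Begin by measuring what the needle alone costs. Pilot three groups with the same handling times: untreated, needle-only and vehicle. Needle-only against untreated tells you the price of puncture. Vehicle against needle-only tells you the price of fluid. Later, your substance is judged against vehicle.

Why bother, for such a thin needle? From its cross-section you would guess a loss of a few percent. Yet you should expect two lengthwise 30-gauge passes to take away about 30% of maximal specific force, with 10 microliters of saline per pass adding nothing you can detect. The fibers run slightly obliquely, so a long track may cut across a great many, although that explanation is untested.

For planning, then, multiply your uninjected force by 0.7, and swap in your own ratio once you have it. Even a tolerated solution may leave a little under two thirds, so that much weakness does not establish toxicity.

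Give every injected muscle the same number, length and direction of passes. If you need more force, try fewer or shorter passes before you touch the volume. And look for damage at 100 to 200 hertz, because a twitch or a 60 hertz contraction can hide it.

Now for your stress. Take the baseline after injection, and divide the later force by it. Punctured and intact muscles can keep similar fractions through hypoxia despite starting far apart. Report absolute specific force too, since a treatment can improve the fraction and still leave the muscle weaker than one you never injected.

Finally, check that untreated muscles reach your usual force and that needle-only and vehicle values sit close together. If vehicle is much lower, examine the solution and its volume. Remember that the evidence behind 30% is thin. Bigger muscles, other needles or paths, larger volumes, and living animals given time to recover all need their own measurement.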